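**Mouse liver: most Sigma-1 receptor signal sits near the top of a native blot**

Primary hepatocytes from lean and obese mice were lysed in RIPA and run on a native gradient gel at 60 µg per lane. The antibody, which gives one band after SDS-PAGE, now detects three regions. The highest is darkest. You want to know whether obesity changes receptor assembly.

The highest region is probably background, since specificity after denaturation need not hold on native gels. Evidence comes from one cell line, so check hepatocytes directly. Run receptor-knockout lysate alongside yours and reject any region that persists. Loading 25 µg should weaken the top, although fading alone proves nothing. Give intact cells the antagonist BD-1047 (2 µM, three hours), which should move signal from the lower region (protomers) into the middle (oligomers). If these controls agree, report middle/(middle + lower) for each lane. Including background would exaggerate assembly in both groups.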